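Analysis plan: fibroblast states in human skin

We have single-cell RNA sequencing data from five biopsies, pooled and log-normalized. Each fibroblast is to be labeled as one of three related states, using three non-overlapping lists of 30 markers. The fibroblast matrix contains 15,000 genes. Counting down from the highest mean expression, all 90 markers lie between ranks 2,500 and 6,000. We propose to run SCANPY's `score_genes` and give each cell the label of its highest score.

Comparing these scores becomes unsafe when markers fall in the highest of the 25 expression bins that supply control genes. That bin covers such a wide range that its controls can sit far from a marker's own level, giving each list an offset that may decide between related states. Such lists need controls matched to each marker's mean, as in Adjusted Neighborhood Scoring.

Here the top bin holds roughly 600 genes, and our most abundant marker ranks no higher than 2,500. All markers therefore occupy narrow bins, where the standard controls are already well matched. We will proceed as proposed.

We will run `score_genes` once per list on the pooled fibroblasts, so that all biopsies share the same controls, and assign each cell its highest-scoring state. As routine quality control, we will plot the three scores within independently derived clusters. We will report continuous scores alongside the labels to show intermediate cells, and interpret both as relative to the fibroblasts sampled.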